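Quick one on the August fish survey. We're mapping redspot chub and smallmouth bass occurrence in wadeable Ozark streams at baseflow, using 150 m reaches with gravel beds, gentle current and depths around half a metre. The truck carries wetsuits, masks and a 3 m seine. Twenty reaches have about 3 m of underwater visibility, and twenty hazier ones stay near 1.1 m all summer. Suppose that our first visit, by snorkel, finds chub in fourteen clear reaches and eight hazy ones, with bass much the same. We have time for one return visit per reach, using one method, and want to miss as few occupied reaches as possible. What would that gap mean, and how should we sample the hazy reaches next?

Fourteen against eight is 70% against 40%, with a standard error on the difference of about 15 points. That is suggestive, but it mixes occupancy with detection. A snorkeller scans a strip about 6 m wide in the clear reaches and 2.2 m wide in the hazy ones, which could readily produce the whole gap. Matching results for bass do not settle it, since both species share the viewing conditions and could also share a dislike of silt.

Suppose about fifteen reaches in each group are occupied. Snorkel detection in haze is then a little over half per visit, and even if all twenty are occupied it is around 40%. Another method has to compete with that, and snorkelling being worse in haze does not make the seine better.

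At half a metre deep, 1.1 m of visibility still shows the bed and the whole water column. Three lanes along 150 m cover about 1,000 square metres, including the edges of cover. Fifteen 10 m hauls with a bowed 3 m seine cover about 300. Gravel and gentle current suit the net, but this water is still clear enough for fish to see it coming. Bass and adult chub are quick enough to go round it or into roots, so the catch would favour juveniles and be a small fraction of those present.

The best argument for switching is that persistent haze could hide the same fish twice. However, these are mobile, fairly conspicuous species, and a return gives fresh encounters. Sparse populations will stay difficult, but would also be difficult to net. Of perhaps seven missed reaches, another snorkel might recover three.

Snorkel the hazy reaches again, moving slowly upstream in lanes about 2 m apart and searching cover closely. I am moderately confident this will miss fewer occupied reaches than your seine. Report the gap as plausibly due to poorer detection, with no occupancy difference established, and treat hazy reaches that are blank twice as unconfirmed absences.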